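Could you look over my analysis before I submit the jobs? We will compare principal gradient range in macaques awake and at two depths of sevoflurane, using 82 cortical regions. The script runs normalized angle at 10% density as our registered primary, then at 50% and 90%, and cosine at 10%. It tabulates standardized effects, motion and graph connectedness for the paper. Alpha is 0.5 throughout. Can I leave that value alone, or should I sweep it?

In anaesthetised macaques with a parcellation of this size, moving alpha down to 0.1 or up to 0.9 does not change which states differ from waking in gradient range. Kernel and density are the choices that do. People get into trouble when they run just the defaults, or sweep only alpha, and then announce that sevoflurane has no effect. Deep sevoflurane becomes significant with denser matrices or cosine, and light sevoflurane with cosine.

Your script already includes cosine and both higher densities, so that gap is closed. It also has a declared primary and the quantities needed to interpret any disagreement among the runs. An alpha sweep would lengthen the supplement without helping to answer your question.

My plan is therefore the one you wrote. Embed each scan, take the principal gradient's maximum minus its minimum, and compare each depth with waking within animals. Lead with the registered result and put the other three beside it, along with your table. Leave alpha at 0.5 and submit the jobs.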